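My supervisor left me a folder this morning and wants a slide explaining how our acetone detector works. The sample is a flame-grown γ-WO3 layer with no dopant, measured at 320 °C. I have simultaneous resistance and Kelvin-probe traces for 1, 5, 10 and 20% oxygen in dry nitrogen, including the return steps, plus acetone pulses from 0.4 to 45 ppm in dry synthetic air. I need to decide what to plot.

Surface charge moves both traces, but dipoles can move work function alone. Molecularly adsorbed oxygen may do just that, which could explain why this material's oxygen response can be non-monotonic in R versus φ. With so little evidence, I should check mine. Unless oxygen lifts both reversibly, with ln R straight against φ, I cannot call it a band-bending calibration and will draw no fit. Acetone at steady oxygen may nevertheless satisfy ln(R/R_air) = Δφ/(mkT), where kT is 51 meV. If so, that slope leads my slide, with m near one suggesting, though not proving, depletion control.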